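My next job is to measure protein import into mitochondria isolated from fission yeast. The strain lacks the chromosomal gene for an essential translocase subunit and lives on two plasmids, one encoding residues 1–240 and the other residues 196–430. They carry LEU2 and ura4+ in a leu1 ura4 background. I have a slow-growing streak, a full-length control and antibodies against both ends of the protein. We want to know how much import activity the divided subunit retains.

The medium needs the most thought. Rich YES is tempting because the cells need both halves, but survival only demands a working subunit. The plasmids share 45 codons, so recombination could restore the whole gene and make one plasmid unnecessary. Those cells could spread within a night, and I would overestimate import by the split protein.

I will therefore use EMM with glucose, without leucine or uracil, for every plate, starter, preculture and main culture, including the last overnight. That should remove recombinants that shed a marker. My control needs both markers so that it can grow in the same medium.

I will measure the doubling time T at 30°C, allow T × log2(target OD/starting OD) per stage and harvest in logarithmic phase. If I need more mitochondria, I will add flasks.

Some recombinants could keep both markers, so I will blot every preparation with both antibodies beside the control and discard any containing full-length protein. The evidence for this reversion is thin and comes from budding yeast, so my own blots must settle it here.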